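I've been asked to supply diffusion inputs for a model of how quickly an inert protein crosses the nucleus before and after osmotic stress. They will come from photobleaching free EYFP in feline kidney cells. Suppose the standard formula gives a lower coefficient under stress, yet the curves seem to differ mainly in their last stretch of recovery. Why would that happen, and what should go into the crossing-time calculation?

One coefficient has to account for the whole curve, so a changed tail can pull it down. In this system, formula values about 1.5-fold apart can come from curves that a simulation matches with an identical fast D, plus a few percent of slow molecules in one condition.

That dependence on the model is established. The physical cause is unsettled: there may be a real slow pool, or chromatin may hinder everything. Labs disagree about detecting a pool even within one cell line, so I'll check stressed and unstressed nuclei alike.

Crossing time scales as distance squared over D, so any error carries straight through. My priority is a simulation with our actual bleach timing and separate nuclear outlines for each condition, especially as stress may shrink the nuclei. With an optional slow pool included, this approach gives estimates some two to three times the formula's, cutting predicted times to a half or a third. Nobody knows the pool's own share of that change.

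I'll fit one component first and plot early and late residuals for independent experiments. Alongside, I'll fit purified EYFP in viscous solution. If that fails, my imaging or model needs fixing.

If only the nuclei keep misfitting, I'll start a two-component fit from 96% at 50 µm²/s and 4% at 1 µm²/s, retaining it only if the mismatch goes away. Then I'll compare fast D and slow fraction separately. This summary hasn't been weighed against alternatives, and a matching fast D wouldn't prove that most molecules move as before, so I'll state that the predictions assume the fitted model.

For a three-dimensional distance L, I'll estimate t ≈ L²/(6D). Where one component fits, I'll use its simulated D. Where two are needed, I'll calculate the fast component's time and hand over the slow fraction as a separate input.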